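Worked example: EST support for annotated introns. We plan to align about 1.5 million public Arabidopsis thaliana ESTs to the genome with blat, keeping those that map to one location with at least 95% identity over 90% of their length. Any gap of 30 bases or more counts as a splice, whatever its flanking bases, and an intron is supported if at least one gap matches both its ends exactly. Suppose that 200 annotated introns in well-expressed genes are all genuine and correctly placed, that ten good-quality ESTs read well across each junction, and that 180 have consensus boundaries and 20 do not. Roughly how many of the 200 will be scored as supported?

What I am really measuring is where blat puts a gap. Without splicing, an EST would run straight through and give no support. A genuine intron gives a gap because the exons match separate stretches of genome, whatever its boundary bases. With ten good ESTs per junction, sequencing errors and filtering should rarely remove every witness.

Could blat's preference for GT-AG hide the 20 unusual introns? It uses that preference to choose among equivalent placements, which arise when bases repeat at the two ends of an intron. A gap could then slide a base or two and fail my exact match, and all ten ESTs would probably slide together.

To lose all 20, though, I would need every junction to be ambiguous and every tie to be settled wrongly. Many junctions allow only one placement. Also, most genuine non-consensus Arabidopsis introns are GC-AG, where the true position is usually still the closest match to the consensus. That leaves mainly a few AT-AC or rarer introns at risk.

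I therefore expect nearly all to be supported, roughly 195 to 200, comprising essentially all 180 consensus introns and most of the other 20. I would inspect any failures for an equivalent gap shifted by a few bases.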